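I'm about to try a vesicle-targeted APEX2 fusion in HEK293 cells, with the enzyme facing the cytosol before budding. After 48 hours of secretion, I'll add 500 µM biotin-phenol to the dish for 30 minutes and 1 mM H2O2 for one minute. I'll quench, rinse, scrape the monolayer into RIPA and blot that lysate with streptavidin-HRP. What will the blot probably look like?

Getting reagents to an internal enzyme is the common worry, but these cross membranes and yours faces the cytosol. A closer question is whether the reaction is being asked to work on material scattered through spent medium. Such material can come out blank, probably from dilution, which is why secreted vesicles are pelleted before APEX2 labelling.

That difficulty arises only when the released vesicles are the sample. You are blotting the attached cells, and those label well under just these conditions, conditioned medium included. With the fusion expressed and active, expect a broad smear, along with a few bands from naturally biotinylated proteins.

Keep your procedure as written. After the peroxide minute, quench and rinse with 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Lyse with quenchers present, load about 25 µg, and read the smear as labelling within the cells.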